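One micromolar BAY 87-2243 can shut down respiration in human cancer cells yet leave mouse melanoma cells respiring, possibly because its binding site differs. Another inhibitor of the same enzyme shifts very little. My note from this reading is that potency belongs to a drug and a cell line together, and that some numbers travel much worse than others.

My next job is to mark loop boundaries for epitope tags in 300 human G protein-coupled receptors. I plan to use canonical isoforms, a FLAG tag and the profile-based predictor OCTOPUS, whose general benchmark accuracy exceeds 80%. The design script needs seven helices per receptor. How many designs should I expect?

My first answer, about 250, rests on a number measured elsewhere, and such numbers make new material seem like the old. The predictor is my drug, the mixed benchmark my human cells, and this family my mouse line. One weakness could recur across many relatives, leaving me short of designs. Unlike a dose, though, accuracy can't be turned up, so I need alternatives.

Benchmark standing, profiles and a textbook fold don't establish accuracy within a family. I might get only 150 designs, though experience differs between labs and predictors can swap ranks without explanation. I'll strip signal peptides and try OCTOPUS, TMHMM, HMMTOP and SCAMPI-MSA on well-characterized receptors from each large subfamily. The script will get curated topologies or an evidence-constrained consensus, and I'll inspect boundaries separately, since a correct count doesn't validate them.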